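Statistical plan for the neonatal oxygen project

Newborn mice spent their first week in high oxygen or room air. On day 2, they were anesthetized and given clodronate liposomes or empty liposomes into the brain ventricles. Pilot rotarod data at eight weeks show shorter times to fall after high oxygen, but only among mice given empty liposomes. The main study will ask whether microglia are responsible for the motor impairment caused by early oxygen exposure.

A quick conclusion that microglia mediate oxygen injury could blame oxygen for damage that also required the injection. Control liposomes are swallowed by microglia and may provide a second insult. Depletion would prevent that combined injury too, giving the same pilot pattern.

We will therefore include uninjected, saline, empty liposome and clodronate mice in each atmosphere. For every treatment and sex, we will subtract mean latency in air from mean latency in oxygen, allowing for litter. Interaction contrasts with confidence intervals will compare these effects for saline against uninjected (procedure), empty liposomes against saline (vehicle), and clodronate against empty liposomes (depletion).

We will infer microglial involvement in oxygen injury alone only if the three controls show comparable impairment and clodronate lessens it. We will also measure how long depletion lasts and whether it harms mice reared in air.

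The concern comes from sparse rat evidence and may not apply to mice. To check, we will compare microglial shape, including the unbranched percentage, about 24 hours after saline or empty liposomes.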